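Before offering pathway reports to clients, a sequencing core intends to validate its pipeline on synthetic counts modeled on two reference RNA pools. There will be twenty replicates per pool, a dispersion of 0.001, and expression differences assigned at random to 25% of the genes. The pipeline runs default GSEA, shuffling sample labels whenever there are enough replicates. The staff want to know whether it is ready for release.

Question 1. What should the validation report show, and what will it show?

It should show almost no enrichment, because the differences were assigned without regard to pathways. It will actually list many significant sets. Sample-permuting GSEA with signal-to-noise scoring does this on synthetic counts whose dispersion is at most 0.01, and having twenty replicates does not prevent it.

Question 2. How should these counts be analyzed?

The staff should rank genes by signed differential expression and run preranked GSEA without weighting. That version permutes genes and escapes these false positives. Because correlated genes can be expected to mislead it, important sets also need a test that handles correlation, such as camera.

Question 3. Should clients' cell-line projects be switched too?

They should be checked first. Their dispersions usually run from about 0.02 to 0.13, and the fault has not been established in such data. For each project, run sample permutation on a few batches of roughly 100 size-matched random sets, retaining it if almost none reach FDR < 0.05 and switching if many do. The core should hold the release until the pipeline chooses by dispersion and includes this check.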